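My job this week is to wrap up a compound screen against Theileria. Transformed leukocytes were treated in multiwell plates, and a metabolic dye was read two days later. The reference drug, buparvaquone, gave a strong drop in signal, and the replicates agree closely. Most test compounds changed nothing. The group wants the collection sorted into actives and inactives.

What did the dye actually measure? It mostly reported leukocyte metabolism. Those cells can keep growing for days after losing about as much parasite as buparvaquone would remove, perhaps because the remainder is enough, although that is unproven. Good controls and close replicates cannot exclude this. All I can write for the unchanged wells is "no effect on host growth; antiparasitic activity not determined."

I need images, and I must not let the dye choose which compounds get them. I will treat at 10 µM for 48 hours beside vehicle and buparvaquone at 50 ng/mL, then stain with DAPI and for the parasite nuclear marker H3K18me1. In three experiments, I will count parasite nuclei in at least 50 cells per condition. Merely scoring cells as infected would overlook shrunken schizonts.

Reduction is 1 − (treated nuclei per cell / vehicle nuclei per cell), and my cutoff will be three standard deviations from vehicle. Host counts then classify the hits. Normal numbers mean host-sparing, and low numbers call for a toxicity test on uninfected cells. How common host-sparing hits are is unknown, so only the counts can sort this collection.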